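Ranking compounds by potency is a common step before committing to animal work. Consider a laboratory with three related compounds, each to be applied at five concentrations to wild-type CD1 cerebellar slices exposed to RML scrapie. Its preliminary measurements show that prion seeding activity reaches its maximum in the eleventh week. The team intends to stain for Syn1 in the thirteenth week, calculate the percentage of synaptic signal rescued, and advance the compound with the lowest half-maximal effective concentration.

Percentage rescue is 100 × (treated − untreated)/(mock − untreated), where treated and untreated slices are both infected. In week 13 the denominator will probably be near zero, so the ranking would reflect noise. Wild-type slices can degenerate about as slowly as the animal does, with detectable loss trailing the prion plateau by nine to ten weeks. Maintain the cultures for 168 days, which healthy slices tolerate, and compare doses on days 140 and 168. Fit potency curves only after untreated slices fall clearly below age-matched mocks. Because the timing evidence is sparse, confirm it in a pilot.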